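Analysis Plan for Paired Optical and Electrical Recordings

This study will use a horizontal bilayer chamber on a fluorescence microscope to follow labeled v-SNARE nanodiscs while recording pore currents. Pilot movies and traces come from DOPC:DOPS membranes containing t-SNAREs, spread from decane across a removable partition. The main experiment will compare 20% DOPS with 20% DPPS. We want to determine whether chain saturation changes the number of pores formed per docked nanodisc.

Lipids for both groups will be deposited from water, with decane applied afterward. Spreading them from decane could underdeliver the poorly soluble DPPS in any chamber geometry, and a soluble unsaturated replacement would eliminate the variable under study.

Each partition will receive a mixture of 5 µL of 30 mM aqueous lipid and 1 µL of t-SNARE liposomes over its opening, followed by 60 minutes of vacuum drying. We will fill one compartment, drive buffer through the plug with pressure, fill the other and restore the seal by brushing with neat decane. Loose material will be flushed out before imaging.

Only membranes with bilayer capacitance and quiet baselines will be analyzed. We will divide pore counts by docked nanodisc counts and compare groups with the membrane as the replicate. Pilot data will be excluded because their preparation differs.

The procedure is unvalidated in this chamber, and composition will be inferred. Before interpreting any difference, we will therefore require that 0.5 mM free calcium prolong synaptotagmin-1 openings in DOPS but not DPPS, while still prolonging synaptotagmin-7 openings in DPPS.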